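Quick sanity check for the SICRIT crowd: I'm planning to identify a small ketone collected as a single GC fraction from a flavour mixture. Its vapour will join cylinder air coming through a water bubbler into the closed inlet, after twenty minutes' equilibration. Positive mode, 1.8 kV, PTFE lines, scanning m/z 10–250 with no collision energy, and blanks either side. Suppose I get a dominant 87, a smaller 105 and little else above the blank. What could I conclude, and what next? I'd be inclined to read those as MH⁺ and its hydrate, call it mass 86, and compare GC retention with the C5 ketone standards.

A gap of 18 between the peaks fits your reading. Humid air in a soft discharge favours proton transfer, ketones protonate readily, and a water adduct can survive gentle transfer conditions. An ammonium adduct of mass 86 would appear at 104, so that doesn't explain 105. The closed inlet, equilibration and bracketing blanks make room contaminants or carryover unlikely, and a missing dimer at 173 could simply mean a low concentration.

The same gap can be read backwards, though. A hydroxyketone of mass 104 could give MH⁺ at 105 and lose water to give 87, even with no collision energy applied. I'd rank that below your interpretation, but these two peaks alone can't exclude it. Fortunately, such a compound should be retained considerably longer than a simple pentanone, so your GC comparison would expose the mismatch.

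The more consequential step is going from mass 86 to five carbons. C₅H₁₀O has that nominal mass, but so does C₄H₆O₂, and diacetyl is a very ordinary thing to find in a flavour mixture. It would give 87 too, and could readily give 105 in wet air. The two protonated formulas are about 87.080 and 87.044, indistinguishable at unit resolution. Collecting a single GC fraction doesn't choose between them. With only C5 standards, you could get no match at all or, worse, accept a near match, since diacetyl can elute close to the pentanones on polar columns.

So I would conclude only that the nominal mass is probably 86, with the formula still open. Go ahead with the retention comparison, but include diacetyl alongside 2-pentanone, 3-pentanone and 3-methyl-2-butanone, under conditions that separate the standards. If the fraction matches just one, that is a well-supported assignment. If it matches none, or the candidates won't separate, get an electron ionisation spectrum of the fraction and reopen the mass 104 possibility before naming it.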